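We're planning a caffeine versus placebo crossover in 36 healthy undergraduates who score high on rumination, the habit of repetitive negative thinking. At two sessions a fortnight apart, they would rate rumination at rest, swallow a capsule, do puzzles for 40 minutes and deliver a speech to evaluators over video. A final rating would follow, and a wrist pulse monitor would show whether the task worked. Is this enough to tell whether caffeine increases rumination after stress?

Pilot both sessions first. When healthy young high ruminators repeat the Trier Social Stress Test (interview plus arithmetic) after six weeks, reliable rumination increases drop from about 40% to almost none, measured from a rest preceding control tasks and brain stimulation. Their pulse still rises. If your speech behaves likewise, the monitor would falsely reassure you.

Collect ratings after matched 7-minute rests before and after stress, and also right before the speech. From each baseline, calculate (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability r, with the denominator unchanged between sessions. Plot scores and count values above 1.96, below −1.96 and between, per session. Chance gives about 2.5% per tail.

Similar rises support a crossover with order modelled. A rise only from the unrested, pre-speech rating calls for reporting both comparisons. If session two alone shows no mean rise and chance-level increases from both baselines, switch to parallel groups and recalculate power.

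*"Would switching be guaranteed to work for us?"*

No. It removes repetition, but your video speech must still provoke rumination the first time. If the pilot's first session shows that and the second doesn't, use parallel groups. If neither does, change the task.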